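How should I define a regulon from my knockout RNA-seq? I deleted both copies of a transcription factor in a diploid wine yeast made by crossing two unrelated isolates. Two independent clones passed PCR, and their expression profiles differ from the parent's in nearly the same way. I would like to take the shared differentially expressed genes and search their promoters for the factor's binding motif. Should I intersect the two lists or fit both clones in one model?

Wherever your parent's homologs differ, each allele supplies about half the genomic reads, and a clean deletion leaves that balance intact elsewhere. Check this before building either list. Editing, or selection for cells that tolerate the deletion, can make the same chromosome homozygous in both clones. The resulting expression changes would survive both of your analyses and contaminate the motif search.

Sequence genomic DNA from the immediate parent, both nulls, single-allele deletions and unrelated edits made the same way. At parental heterozygous sites, plot alternate reads / total reads by position. Stretches near 0 or 1 mark loss of heterozygosity. Calculate 2 × window depth / median nuclear depth in roughly 500-base windows to see whether copy number changed too. Tracts equally frequent in controls implicate the procedure, whereas tracts peculiar to nulls suggest selection.

If the genomes are clean, fit both clones together. If both carry large tracts, compare each null with its own add-back and search the promoters of rescued genes. Simply discarding genes inside the tracts fails, because variants there can regulate genes elsewhere. Your regulon then describes that altered background, and whether the parent tolerates the deletion stays open.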